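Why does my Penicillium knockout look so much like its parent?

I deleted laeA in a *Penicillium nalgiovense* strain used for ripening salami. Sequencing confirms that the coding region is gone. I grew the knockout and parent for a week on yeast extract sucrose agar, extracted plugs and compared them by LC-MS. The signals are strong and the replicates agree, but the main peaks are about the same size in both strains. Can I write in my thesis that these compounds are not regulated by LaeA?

Your only medium was yeast extract sucrose (YES), and that limits what you can claim. It is popular because fungi make so much on it, but it can also let a pathway run without its usual regulator. *Aspergillus niger* lacking LaeA still produces atromentin, asperrubrol and JBIR86 on YES, yet fails to make them on Czapek yeast autolysate (CYA) agar. That does not establish the same behavior in your mold, so test it.

Inoculate both strains on CYA and YES on the same day, with replicates, and keep the incubation and extraction identical. Then compare knockout with parent within each medium, watching for new peaks too.

If the parent makes a compound on both and the knockout makes it only on YES, the requirement is being bypassed. If neither strain makes it on CYA, those plates haven't tested it. If it is unchanged on both, try something leaner, such as nitrate minimal medium.

Confirm differences by complementation, and check whether culture pH differs. For now, your thesis can say only that LaeA is dispensable for these compounds on YES.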